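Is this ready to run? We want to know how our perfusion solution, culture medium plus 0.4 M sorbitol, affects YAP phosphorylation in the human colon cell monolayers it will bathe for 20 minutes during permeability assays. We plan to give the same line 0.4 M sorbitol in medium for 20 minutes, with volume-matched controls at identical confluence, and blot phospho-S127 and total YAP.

Cell density is the usual worry with YAP, but your matched confluence covers it. What catches my eye is a severe standard treatment being used to predict another exposure. That can mislead when the real exposure is gentler and engages different signaling.

Regenerating mouse colon, for instance, sees the equivalent of 0.1 M sorbitol. This can lower YAP phosphorylation through OXSR1 and induce target genes, although 0.2 M or more raises phosphorylation. Results differ among labs, so anyone modeling that tissue should check their own dose response.

The error requires a gap between model and reality, however, and you have none. Your perfusion solution contains the same solute at the same concentration, and meets the same cells for the same time. Run 0.4 M as planned, and expect phospho-S127 to rise relative to total YAP.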